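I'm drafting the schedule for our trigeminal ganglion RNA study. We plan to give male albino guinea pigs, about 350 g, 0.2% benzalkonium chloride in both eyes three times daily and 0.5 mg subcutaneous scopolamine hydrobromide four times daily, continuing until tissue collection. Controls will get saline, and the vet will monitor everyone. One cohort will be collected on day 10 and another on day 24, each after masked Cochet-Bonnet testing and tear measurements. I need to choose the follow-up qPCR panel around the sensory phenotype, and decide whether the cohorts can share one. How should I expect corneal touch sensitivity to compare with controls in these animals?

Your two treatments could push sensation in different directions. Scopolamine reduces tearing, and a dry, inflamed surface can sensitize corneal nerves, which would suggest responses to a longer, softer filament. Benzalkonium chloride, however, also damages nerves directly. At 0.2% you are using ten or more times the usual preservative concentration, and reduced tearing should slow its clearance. Could the two cohorts fall on opposite sides of that balance? It is tempting to think that a numbed cornea must stay numb until the drops stop, but nothing in your design settles how injury, healing and sensitization will compete over time.

Here I have to rely on what has been observed experimentally with this regimen, because mechanism alone would not predict its course. The guinea pigs are markedly numb around day 10, often with epithelial defects and edema. By about day 21 they are more sensitive than controls, even though dosing never stops. Established animals blink at roughly 50 mm of filament, against 25 to 30 mm in controls. That picture rests on limited evidence, and the timing of the switch is not well defined.

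Simply moving the first collection a few days later would therefore not make the cohorts comparable, and might catch animals in mid-transition. For two hypersensitive cohorts, both collections would need to fall on day 21 or later, with induction continuing.

With your present dates, plan on reduced sensitivity on day 10 and increased sensitivity on day 24. Use an acute injury panel for the first and a sensitization panel for the second, and analyze them separately. Adding a day 21 filament test in the later cohort will show whether the reversal has arrived before you collect.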